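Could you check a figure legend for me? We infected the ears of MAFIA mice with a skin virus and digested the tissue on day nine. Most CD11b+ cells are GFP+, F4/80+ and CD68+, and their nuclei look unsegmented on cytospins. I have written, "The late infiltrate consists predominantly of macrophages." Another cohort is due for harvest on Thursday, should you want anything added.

Add Ly6G (clone 1A8) and Ly6C on Thursday. Infected skin can fill late with Ly6G+ cells that share every feature you list yet probably do not come from monocytes, so your observations cannot tell the two apart.

Divide CD11b+ singlets by Ly6G and Ly6C first, then read your existing markers within each subset. Keep "predominantly macrophages" only if most cells carry those markers and are Ly6G−, ideally with support from separate CX3CR1 reporter mice. Until then, write "CD11b+ myeloid cells expressing the Csf1r reporter, F4/80 and CD68, with mononuclear morphology."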